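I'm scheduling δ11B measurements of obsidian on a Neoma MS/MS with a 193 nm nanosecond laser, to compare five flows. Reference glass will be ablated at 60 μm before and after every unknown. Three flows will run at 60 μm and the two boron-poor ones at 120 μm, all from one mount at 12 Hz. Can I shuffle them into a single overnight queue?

Overnight drift is what most people would ask about, and bracketing every unknown takes care of it.

However, your queue has two ways of measuring and a calibration for only one. A reference cannot correct an effect of conditions that it never experiences.

That leaves the 120 μm flows exposed. Carbonates on this equipment shift heavy when their spot outgrows the standard's, contrary to plasma-loading predictions and older spectrometers, perhaps through coarser particles. Obsidian may do likewise, which would give you a spurious link between low boron and high δ11B.

Schedule two blocks, each with reference glass at its samples' diameter and the same fluence, repetition rate and mode, and shuffle within them. Width is the thing to equalise, since it beats matching ablated mass even when ablation rates differ twofold. Put a secondary silicate standard in both blocks, as accuracy at 120 μm needs checking. To learn whether obsidian shows the rise, add triplicates of one homogeneous chip at 40, 60 and 120 μm against the 60 μm reference.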